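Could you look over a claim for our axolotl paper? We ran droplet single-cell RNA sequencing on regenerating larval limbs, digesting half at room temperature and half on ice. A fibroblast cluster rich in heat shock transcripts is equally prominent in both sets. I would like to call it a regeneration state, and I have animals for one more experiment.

Ordinarily the iced sample serves as the baseline, but cells on ice can still transcribe heat shock genes, so both digestions could have created your cluster. Evidence across species is thin, so test yours.

Repeat both digestions with 10 mM 4-thiouridine for 30 minutes in darkness, alongside unlabeled digests. Label intact larvae equally long and homogenize their regenerates immediately. Alkylate with iodoacetamide, sequence, and compare T-to-C conversions per reference T. Genes heavily labeled only during digestion implicate preparation. Finally, discard molecules with two or more conversions and recluster identically. If the cluster disappears, withhold the claim.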